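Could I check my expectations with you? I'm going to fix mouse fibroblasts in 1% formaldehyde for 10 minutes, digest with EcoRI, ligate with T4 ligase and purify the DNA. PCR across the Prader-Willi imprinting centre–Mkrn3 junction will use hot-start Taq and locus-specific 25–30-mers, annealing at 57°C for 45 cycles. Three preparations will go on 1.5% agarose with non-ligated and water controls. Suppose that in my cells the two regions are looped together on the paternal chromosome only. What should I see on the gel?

The signal begins as a contact on the paternal chromosome. Formaldehyde captures some of these contacts, EcoRI cuts the surrounding DNA, and ligase joins a small fraction of the two target ends. Most ends instead rejoin their neighbours, circularise or remain free. After crosslink reversal and purification, roughly 200 ng of DNA represents 30,000 cells, so a junction yield of around one per thousand paternal chromosomes would supply about 30 templates. That is scarce but readily detectable in 45 cycles, and explains why so many cycles are reasonable.

Those cycles could also amplify misprimed products. To mislead, however, such a product would have to match the predicted junction size, recur in three preparations and depend on ligation. Long locus-specific primers and hot-start Taq make this unlikely, and mispriming on ordinary genomic sequence would also appear in the non-ligated control. Recutting the product with EcoRI, or sequencing it, would confirm its identity.

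The maternal fragments mostly ligate elsewhere and contribute little. Occasional random encounters can still create a true junction, and endpoint PCR can amplify these into a visible band. A specific loop should supply more templates, but brightness near the plateau will not measure that excess. This limits the inference of a loop from a band without changing the prediction when a loop is present. The unlooped maternal chromosome neither removes the paternal product nor creates one of a different size.

The expected result is a single band in each of the three ligated preparations, with a length equal to the sum of the distances from each primer's 5′ end to its EcoRI junction. That band should be absent from the non-ligated and water lanes, although faint primer-dimer may appear. The gel alone will not identify the product as paternal, which would require a strain polymorphism in the amplicon or cells carrying reciprocal parental deletions.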